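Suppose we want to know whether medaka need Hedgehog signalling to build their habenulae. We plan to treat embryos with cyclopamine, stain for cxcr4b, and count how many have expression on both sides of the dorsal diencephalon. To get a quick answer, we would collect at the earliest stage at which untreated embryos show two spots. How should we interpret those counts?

Before you count two spots, ask whether they are the organ you care about. In zebrafish at 28 hours post-fertilisation, cxcr4b labels paired patches that persist in smoothened mutants. Their likeliest identity is pineal projection neurons. Recognisably habenular expression at that age amounts to a few left-sided cells at most, even in normal fish. Yet losing smoothened abolishes later habenular markers in nearly all embryos, a finding made with a different allele. Zebrafish are therefore scored at 36 hours and checked with brn3a at 48.

That knowledge comes from zebrafish. Medaka may differ, and they develop on a different clock, so you cannot borrow those hours. First stain an untreated series and find when lateral habenular domains are robust and distinguishable from the pineal. Then find when brn3a labels habenular neurons. Run the drug experiment with controls matched by stage, because delay can imitate loss, and verify each stain in another expressing tissue. Count shrunken domains as well as missing ones.

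Collect at those two stages, and base your answer on the lateral domains and their neurons.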